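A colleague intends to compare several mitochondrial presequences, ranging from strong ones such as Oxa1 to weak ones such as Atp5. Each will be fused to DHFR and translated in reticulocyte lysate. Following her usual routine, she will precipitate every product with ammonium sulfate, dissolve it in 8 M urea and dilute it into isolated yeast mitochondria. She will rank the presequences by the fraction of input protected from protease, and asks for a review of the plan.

The precipitation and urea steps should come out. Treating all constructs alike seems fair, but they respond differently. Import falls for Oxa1 and Su9 fusions and rises for the Atp5 fusion, so Oxa1's real advantage over Atp5 disappears. More replicates would only reproduce that distortion.

She should start each reaction by adding untreated lysate to prewarmed, energized mitochondria. This also applies to weak constructs whose bands would be brighter after denaturation. Input lanes, proteinase K digestion and a control lacking membrane potential will establish how much was truly imported.

Dropping just one of the two steps is not a dependable compromise. The loss might reflect removal of helpful lysate factors or aggregation of the precursor, and neither step is known to be harmless.

If she later wants yield from a particular construct, she can compare equal treated and untreated inputs from one translation under her intended conditions. She needs that test because strength alone does not predict how other presequences respond. I recommend approving the ranking experiment once every construct is left untreated.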